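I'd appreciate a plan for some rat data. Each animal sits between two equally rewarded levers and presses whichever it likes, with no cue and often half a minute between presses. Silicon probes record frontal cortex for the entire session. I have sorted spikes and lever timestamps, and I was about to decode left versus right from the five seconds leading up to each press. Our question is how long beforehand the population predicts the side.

Start from the whole session. Extracting only the lead-up to presses hides leftward and rightward states that faded without consequence. Persistent firing can then yield seconds of rising accuracy even when the side cannot be forecast, and shuffled labels will not reveal it.

Place trailing windows on a regular grid across all waits. Give each its next side, plus left, right or no press within several horizons. Preserve natural frequencies and avoid rebinning by time until the press. In held-out blocks, measure the log-loss improvement over a model without spikes, separately for side and timing. Claim only the horizons where side prediction improves.

If you also show the aligned curve, build it a null. Cluster population activity, estimate transitions at step Δt, and calculate the relaxation time τ = −Δt/ln|λ| from the eigenvalue second-largest in magnitude. Simulate those transitions, with an independent random gate allowing side-associated states to trigger presses at the observed rate. A matching ramp means persistence could explain your onset.

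The procedure has only theoretical and simulation support, so check its consistency across rats and cluster counts.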